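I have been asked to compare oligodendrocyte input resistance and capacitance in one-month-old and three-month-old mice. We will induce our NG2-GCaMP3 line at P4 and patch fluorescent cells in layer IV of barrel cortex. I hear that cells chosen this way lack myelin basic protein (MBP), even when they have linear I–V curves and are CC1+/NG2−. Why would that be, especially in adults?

Nobody has settled why. The absence of MBP holds at both of my ages in at least one such line, so older mice won't guarantee me older cells. GCaMP3 is said to fade as these cells mature, which could hide the myelinating ones, but there might simply be few labeled myelinating cells. The visible ones are probably still differentiating, though I can't exclude stalled oligodendrocytes or CC1+ astrocytes.

I can choose a course without knowing the cause. I'll stain spare sections from each age, with the same region and induction, using anti-GFP, CC1 and anti-MBP. If many GFP+/CC1+ cells connect to MBP+ sheaths while my patched cells don't, I am overlooking them, and a reporter shown to stay bright in mature cells is worth trying. If few do, I would try labeling myelinating cells independently of this line.

I'll also fill recorded cells with biocytin and require MBP+ sheaths before calling any myelinating. For now, I'll frame the project as an age comparison of putative differentiating oligodendrocytes chosen by live fluorescence.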